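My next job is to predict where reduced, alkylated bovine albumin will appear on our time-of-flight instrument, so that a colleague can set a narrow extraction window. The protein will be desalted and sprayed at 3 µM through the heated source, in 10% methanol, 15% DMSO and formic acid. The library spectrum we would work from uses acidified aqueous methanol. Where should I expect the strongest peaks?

I'm being asked to carry a peak position from one solvent into another. Where an additive influences ionisation, the distribution can move, and a single physical property of that additive may not tell me which way.

The tempting argument is that DMSO evaporates last, accumulates in the droplets and raises the charge. I would then put the window at lower m/z than the library suggests. If the charge actually falls, I'll have moved away from the signal, and my colleague will think the albumin sprays badly.

It can fall. With small acid-unfolded proteins in heated sources, roughly 5–15% DMSO can reduce charge, by two or three near 15%. Moderate amounts probably compact the chain, although that is inferred. Results differ among labs, and albumin is much larger, so I can't transfer the size of the shift or be sure of its direction.

My answer will be that higher m/z is plausible but needs checking. I'll infuse albumin without DMSO and then in the exact 15% mixture, at the final settings, scanning widely enough to see both tails. For each I'll calculate Σ(zI)/ΣI, the intensity-weighted average charge. The window will cover the adjacent states with the greatest summed intensity at 15%, including the tallest peak.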